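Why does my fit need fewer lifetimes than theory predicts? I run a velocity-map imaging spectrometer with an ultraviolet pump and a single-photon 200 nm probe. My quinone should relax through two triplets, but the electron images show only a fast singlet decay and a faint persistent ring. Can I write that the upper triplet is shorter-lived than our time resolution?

**Best answer:** Not yet, because it could be slow but invisible. Ionization tends to preserve the hole, so a deep hole requires a high cation state. Calculate each state's configuration, especially triplets lacking low-lying singlet counterparts, and remove the excited electron to identify its cation. Estimate the electron energy as 6.2 eV − [E(that cation) − E(excited state)], both at the excited state's geometry. A negative or marginal answer suggests blindness without proving it. Test that with an extreme-ultraviolet probe or transient absorption at your pump wavelength, remembering that solution lifetimes can differ.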